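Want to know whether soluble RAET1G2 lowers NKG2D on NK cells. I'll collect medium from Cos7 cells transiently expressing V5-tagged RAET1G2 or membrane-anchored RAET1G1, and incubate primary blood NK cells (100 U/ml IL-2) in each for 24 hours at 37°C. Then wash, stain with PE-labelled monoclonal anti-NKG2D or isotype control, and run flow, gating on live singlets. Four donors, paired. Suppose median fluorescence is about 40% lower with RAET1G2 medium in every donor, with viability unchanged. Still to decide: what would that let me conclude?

Your antibody could undercount NKG2D if RAET1G2 stayed bound and covered its epitope. To explain the whole drop, though, ligand would have to occupy about 40% of receptors through washing and staining. Soluble monomeric NKG2D ligands generally bind with modest affinity and dissociate in roughly seconds to minutes, while your antibody binds tightly. Substantial masking is therefore unlikely unless the ligand is aggregated. A brief exposure on ice, followed by the same wash and stain, would check that cheaply.

Cos7 medium can also contain other things that lower NKG2D, such as TGF-β. However, both media come from transfected Cos7 cells expressing closely related proteins, and IL-2 is matched, so that background should largely cancel. Any RAET1G1 shed into the control would tend to shrink your difference.

You could conclude that RAET1G2-containing medium lowers surface NKG2D staining on live primary NK cells by about 40% relative to RAET1G1 medium, most likely through ligand-induced receptor downregulation. The experiment would not itself demonstrate internalization, degradation or impaired killing, or show that physiological concentrations do the same. Losing the effect after anti-V5 depletion would tie it directly to the RAET1G2 protein.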